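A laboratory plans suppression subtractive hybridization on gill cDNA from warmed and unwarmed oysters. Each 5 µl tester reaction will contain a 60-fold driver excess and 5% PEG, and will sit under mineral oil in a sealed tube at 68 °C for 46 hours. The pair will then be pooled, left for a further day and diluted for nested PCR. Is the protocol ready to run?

Evaporation is the obvious worry with such small volumes, but the oil and sealed tubes take care of it. More troubling is that one process runs almost to completion, as though more must be better. Beyond an optimum, further processing can reduce the very result it was meant to improve. A short polymer coating on a hydrogel implant can prevent scarring, for instance, while a thick one worsens it, probably through roughness.

Here, prolonged annealing improves subtraction but consumes single strands. The pooled reaction needs those strands to make hybrids with both adapters, the only ones that amplify exponentially. The laboratory expects a cleaner library and may get none.

The protocol needs a change, because the long first step is worthwhile only if annealing is accelerated afterwards. Pool without denaturing and add 2.5 µl of 55% PEG, bringing it to 15% for the final day. At constant PEG, mammalian libraries can fail beyond about 18 hours. The oyster threshold is unknown, so run an 8-hour version alongside, and compare product formation and enrichment of a spiked marker.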